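"No particles, so no improvement" can be the wrong verdict on a vaccine antigen fused to a self-assembling peptide. A fusion that appears as single molecules by light scattering may still boost antibody responses, perhaps through loose assembly in the body.

"No GL7, so no mutations" likewise misjudges some B cells. This surface marker is used to find cells with mutated antibody genes, but probably fades as they mature, so requiring it loses later stages.

Each screen demands something that one group of true positives lacks.

**Exercise**

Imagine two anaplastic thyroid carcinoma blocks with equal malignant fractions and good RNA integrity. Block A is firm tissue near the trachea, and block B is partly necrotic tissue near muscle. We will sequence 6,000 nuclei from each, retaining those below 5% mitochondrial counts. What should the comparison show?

**Solution**

A single criterion again precedes identification, so losses will concentrate among the exceptions. Low mitochondrial content stands in for particles or GL7, and dying tissue supplies the exceptions. Block B will probably lose more nuclei, possibly most, and may falsely appear poorer in cancer.

Mitochondria-rich nuclei in such tumors can represent real cell death and many of the malignant cells. Use a working limit of about 50% for both blocks. Cluster, identify the high-mitochondrial nuclei by markers and copy number, and stain neighboring sections for cleaved caspase-3. Compare the blocks after retaining supported populations and discarding unidentifiable, low-complexity ones.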